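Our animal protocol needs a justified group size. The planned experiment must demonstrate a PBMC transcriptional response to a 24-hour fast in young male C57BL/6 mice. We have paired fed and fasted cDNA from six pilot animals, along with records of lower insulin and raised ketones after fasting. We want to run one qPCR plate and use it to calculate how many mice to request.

The group size follows from what each mouse contributes. Ct increases by about one whenever template halves. With ΔCt defined as target Ct minus mean reference Ct, each animal's difference d = fasted ΔCt − fed ΔCt is therefore its log2 decrease. If d has mean m and standard deviation s, its standard error is s/√n. For 80% power at a two-sided 5% level, |m| must span about 2.8 standard errors, giving n ≈ (2.8s/m)².

As m approaches zero, n grows without limit, which makes the marker decisive. Borrowing human PPARα markers invites exactly this problem: mouse PBMC Cpt1a and Slc25a20 have no clear rise at 24 hours, while Plin2 moves downward.

Instead, fill the plate with Srebf1, Insig1 and Scd1, which decline as insulin falls and the SREBP-1 pathway is repressed. Calculate n for each, take the largest, and refine it with a paired t-test power calculation, since the approximation understates small groups.

This pattern has not held uniformly across labs. Before submitting, verify that your pilot gives a positive m for all three genes.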